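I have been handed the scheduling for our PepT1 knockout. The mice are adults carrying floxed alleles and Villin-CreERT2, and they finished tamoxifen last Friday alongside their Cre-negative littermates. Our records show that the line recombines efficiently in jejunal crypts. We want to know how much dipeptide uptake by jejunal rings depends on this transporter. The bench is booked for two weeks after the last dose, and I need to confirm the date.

I will keep the booking and compare uptake between genotypes, with our routine knockout confirmation. Two weeks would worry me in kidney tubules, whose long-lived cells can hold a stable transporter for weeks after its mRNA disappears. There I would wait about five weeks, include a booster induction and blot cortex separately. But I am measuring jejunum, where the epithelium is replaced within days. The cells that made PepT1 before deletion will have been shed, taking their protein with them, and their replacements come from recombined crypts. Waiting longer would gain me nothing.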